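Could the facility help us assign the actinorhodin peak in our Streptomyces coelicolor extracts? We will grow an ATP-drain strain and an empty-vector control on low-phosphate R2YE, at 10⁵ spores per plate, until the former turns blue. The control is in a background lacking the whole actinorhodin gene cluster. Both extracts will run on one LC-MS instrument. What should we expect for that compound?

At first sight, this is a control that might generate the signal unaided, much as tobacco lysate can incorporate an unnatural amino acid without the added loading enzyme, probably using its own. Dense Streptomyces lawns can start making antibiotics, probably through starvation, and so mask an ATP drain. Findings vary among labs, which is why anyone measuring the construct's effect should start near 10³ spores and check higher densities.

For crowding to raise a control's signal, however, the control must be able to make the compound. Yours lacks the genes, however hungry it gets. Expect actinorhodin in the blue culture and none in the control. Plate at 10⁵ as planned and send both extracts, and we will look for the expected mass.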